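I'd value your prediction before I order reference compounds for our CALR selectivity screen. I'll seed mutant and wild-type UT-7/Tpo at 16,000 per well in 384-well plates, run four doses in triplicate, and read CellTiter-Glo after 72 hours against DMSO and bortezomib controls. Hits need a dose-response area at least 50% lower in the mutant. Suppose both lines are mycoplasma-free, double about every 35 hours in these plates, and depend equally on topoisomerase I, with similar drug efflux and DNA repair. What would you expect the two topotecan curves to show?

Topotecan traps topoisomerase I on DNA, and those complexes become damaging breaks mainly when replication forks run into them. Sensitivity therefore depends on how much drug stays in the cell, how much the cell uses the enzyme, how well it repairs the damage and how often it replicates. You've matched the first three.

Replication is the one I'd pause over in a selectivity screen, because a faster line passes through more S phases during treatment and can look selectively sensitive for that reason alone. But both of yours double every 35 hours in these very plates, so each gets about two doublings in 72 hours. There is no growth difference to separate the curves. Normalising each line to its own DMSO and bortezomib wells also takes care of any baseline difference in ATP per cell.

That leaves no reason for CALR status to shift the response. Provided your four doses span the active range, luminescence should fall with dose by about the same amount in both lines, with small gaps from well-to-well scatter. The mutant-to-wild-type area ratio should be near 1, well away from the 0.5 you require for a hit.

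I'd expect two essentially overlapping curves, with similar potency and similar maximum inhibition. Topotecan should be active against both lines without scoring as a hit, which makes it a sensible non-selective reference to order.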